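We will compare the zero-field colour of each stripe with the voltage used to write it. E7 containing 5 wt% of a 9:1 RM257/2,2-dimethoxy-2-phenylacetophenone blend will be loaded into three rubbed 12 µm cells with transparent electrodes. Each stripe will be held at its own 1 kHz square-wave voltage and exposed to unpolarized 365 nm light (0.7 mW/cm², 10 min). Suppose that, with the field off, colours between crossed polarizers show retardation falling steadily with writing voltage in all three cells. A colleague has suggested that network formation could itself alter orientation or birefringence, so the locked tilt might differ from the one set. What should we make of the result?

Polymer stabilisation was developed for low-molecular-weight nematics containing a few percent of mesogenic diacrylate. It relies on the monomer aligning with its host, the field holding that alignment during curing, and the network anchoring it afterwards. E7 with 4.5% RM257 has these properties. Its positive dielectric anisotropy means that higher voltage increases tilt and lowers retardation.

Network formation can nevertheless alter order slightly, and the liquid crystal can partly relax when the field is removed. To explain the trend, however, a curing artefact would have to vary steadily with voltage despite identical composition and exposure. The starting retardation is roughly 2.6 µm, and tilt can remove most of it, whereas a small polymer fraction should change intrinsic birefringence by roughly a few percent. Weak, unpolarized illumination supplies little heating and no preferred in-plane axis. Partial relaxation would compress the trend while preserving its order.

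The result therefore supports the intended reading: higher writing voltages leave greater retained tilt and hence lower zero-field retardation. The colleague's point limits only a claim that the stored tilt exactly equals the tilt during writing, which this comparison does not require. If that fraction matters, retardation can be measured under voltage before curing and at zero field afterwards.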